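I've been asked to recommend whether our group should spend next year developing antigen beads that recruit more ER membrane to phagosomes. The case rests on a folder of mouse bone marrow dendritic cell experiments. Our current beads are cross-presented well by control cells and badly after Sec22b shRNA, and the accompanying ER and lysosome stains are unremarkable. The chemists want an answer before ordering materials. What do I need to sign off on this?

I need to know what else those cells lost. Nothing in the folder shows the storage endosomes marked by IRAP and syntaxin 6, which can all but vanish under this treatment while our markers look fine. IRAP trims peptides, and its endosomes hold back phagosome maturation. Without it, our beads could fail despite receiving plenty of ER membrane, and we'd spend a year improving the wrong step.

My first request is therefore a co-stain of both proteins with Sec22b. I want unsaturated stacks, ten planes or more, acquired identically in knockdown and non-targeting cultures. I'll graph mean IRAP and syntaxin 6 against Sec22b for individual cells. If even the best-silenced cells retain both, this worry largely goes away.

If both drop, I'll ask for phagosomal calnexin measurements to assess ER delivery itself, preferably with IRAP-knockout cells alongside. I'll also want an shRNA-resistant rescue, because the endosome effect rests on a single hairpin that may hit other targets. Depletion wouldn't prove that IRAP explains our deficit, but the order should wait for these checks.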